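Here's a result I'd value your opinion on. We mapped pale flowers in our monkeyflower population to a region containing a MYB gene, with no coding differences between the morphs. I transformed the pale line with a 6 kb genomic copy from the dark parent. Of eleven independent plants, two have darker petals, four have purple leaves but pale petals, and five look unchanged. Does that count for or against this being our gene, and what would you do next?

It counts weakly in favor. The purple leaves suggest that the construct makes a working anthocyanin activator, but many related MYBs do that when misexpressed, so they don't show that this gene explains your morphs. The two plants with darker petals are more encouraging, although extra copies could also bypass a defect in another gene. Five unchanged plants is ordinary for transformation.

With no coding differences, your hypothesis is regulatory, and my best guess is that the 6 kb lacks a petal enhancer, leaving expression dependent on the insertion site. Check your vector too, because a 35S promoter driving the selectable marker can activate a neighboring gene in leaves. Silenced or truncated inserts could explain the unchanged plants. Less likely, the pale allele makes small RNAs that silence the MYB in petals, which I'd take seriously if pale is dominant.

Before transforming again, I'd measure the MYB and a target such as DFR by RT-qPCR in both morphs and all eleven plants, sampling leaves and petals just as bud pigment appears. If petal color tracks MYB expression, the construct's regulation is the problem. If petals stay pale despite dark-parent levels of correctly spliced transcript, that counts against the gene.

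The most informative test is allele-specific expression in F1 petals, using a UTR or intronic variant, with genomic DNA as the control. An excess of the dark allele shows a cis-regulatory difference. I'd also compare the two haplotypes with long reads, looking for transposons, inverted repeats and tandem MYB copies. Meanwhile, self the two darker plants and check that color segregates with the transgene.

Then build longer, matched constructs from both parents, with a nos-driven marker, and compare extracted petal anthocyanin in about 20 lines each. Better rescue by the dark allele is the evidence you currently lack. If that stays noisy, knock out each allele by CRISPR and compare the reciprocal F1 hemizygotes, or screen for more recombinants.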